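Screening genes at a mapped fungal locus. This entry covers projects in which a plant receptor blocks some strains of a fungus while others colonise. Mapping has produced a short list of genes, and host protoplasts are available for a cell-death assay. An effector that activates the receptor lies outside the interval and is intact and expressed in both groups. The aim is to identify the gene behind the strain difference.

Colonising strains still express the recognised effector, so the locus may encode a suppressor.

1. Measure viability with receptor alone (B) and receptor plus effector (D) to set the scale.
2. Alongside these, add each candidate allele to receptor plus effector at unchanged doses (S), because suppressors look inactive until something triggers death.
3. Test each allele with receptor only, to catch recognition, and without receptor, to catch nonspecific effects.
4. Calculate rescue, (S − D)/(B − D). Rescue by just the colonising allele, with baselines steady, points to the responsible suppressor.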